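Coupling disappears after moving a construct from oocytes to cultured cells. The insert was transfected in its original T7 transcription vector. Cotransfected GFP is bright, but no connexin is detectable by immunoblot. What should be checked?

Check whether the vector has a mammalian promoter. Ordinary cultured cells lack T7 RNA polymerase, and bright GFP from a separate plasmid only shows that transfection worked.

1. Read the plasmid map. If it has only T7, subclone into pcDNA3.1 or a similar vector with a CMV promoter and polyadenylation signal, including a Kozak sequence. An IRES GFP version usefully marks expressing cells. Assay after 24 to 48 hours.
2. For a quick test, transfect capped, polyadenylated RNA made from your existing template. Protein from RNA but not DNA implicates the vector.
3. If a mammalian promoter is already present, verify the insert's orientation and sequence, then check the blot against injected oocyte lysate. Use whole cell SDS lysates without boiling, since junctional plaques resist mild detergents and connexins can aggregate when heated.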